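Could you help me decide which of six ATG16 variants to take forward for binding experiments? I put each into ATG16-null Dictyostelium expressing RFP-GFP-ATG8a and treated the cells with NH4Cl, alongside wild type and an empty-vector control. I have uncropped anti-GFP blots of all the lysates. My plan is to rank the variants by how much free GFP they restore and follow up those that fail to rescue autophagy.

Base the ranking on the band near 54 kDa. This reporter can lose ATG8a while RFP and GFP stay joined, so free GFP may be undetectable and every variant would appear inactive. Subtract background, then calculate RFP-GFP / (RFP-GFP + full-length reporter), finding the latter near 70 kDa. Follow up variants that score close to empty vector.

Evidence for this pattern is limited to one construct and treatment, so confirm that the band also binds anti-RFP and is weaker with empty vector than in wild type. Add free GFP to numerator and denominator only if it appears and depends on autophagy.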